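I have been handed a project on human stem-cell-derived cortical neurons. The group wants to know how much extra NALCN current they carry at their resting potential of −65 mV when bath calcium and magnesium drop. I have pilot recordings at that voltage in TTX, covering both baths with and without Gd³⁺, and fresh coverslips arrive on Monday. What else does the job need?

I need more voltages. Low divalents can recruit a Gd³⁺-sensitive outward current that masks NALCN near rest. Evidence comes from one preparation, so I'll check mine for reversal well below 0 mV.

I'll step from −100 to −50 mV and calculate D, the low-minus-normal current minus that same difference in Gd³⁺. Contamination appears minimal at −100 mV, so, provided D/V plateaus there, I'll scale by driving force: 0.65 × D(−100).

That's a rough estimate, not an upper bound. It assumes ohmic NALCN, and the conductance loss possible with hyperpolarization in cell lines would make it too low.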